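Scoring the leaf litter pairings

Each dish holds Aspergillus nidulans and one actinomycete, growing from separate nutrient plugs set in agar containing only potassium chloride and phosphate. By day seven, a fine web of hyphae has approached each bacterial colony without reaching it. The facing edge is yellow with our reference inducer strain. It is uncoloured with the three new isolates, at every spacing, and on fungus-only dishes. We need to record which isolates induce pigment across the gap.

Dense mycelium can mask pigment induction, possibly because each cell receives too little signal. That happens when the whole plate supplies carbon and nitrogen. Here only the plugs do, and the hyphae are already thin, so score as usual.

1. Accept the run, because the reference strain induced colour and the fungus alone stayed pale.
2. Record all three isolates as negative under these conditions, because they match the fungus-only dishes.
3. File the photographs and move on, since nothing suggests that fungal density hid a response.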